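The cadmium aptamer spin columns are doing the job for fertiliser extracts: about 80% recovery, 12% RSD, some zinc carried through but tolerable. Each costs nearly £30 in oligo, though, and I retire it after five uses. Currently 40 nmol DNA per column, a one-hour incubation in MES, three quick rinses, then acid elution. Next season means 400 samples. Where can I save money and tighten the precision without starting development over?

Cut the DNA first. At one site per strand, 40 nmol could hold 4.5 µg of cadmium, probably far more than you load. Compare 10, 20 and 40 nmol in triplicate using your most zinc-rich extract, since competition will probably set the limit.

Next, test whether five uses is really the maximum. Keep acid contact to a minute or two, neutralise immediately, and store the columns cold in buffer. Track a control extract and blank, retiring columns when recovery falls below about 70% or carryover appears. Your 400 samples currently need about £2,400 of oligo. Using 20 nmol for ten runs would cost about £600, before any bulk discount.

For precision, I would suspect the quick rinses first. Fix their volume, contact time and spin, mix during incubation, and check each extract's pH after adding MES, as fertiliser extracts can overwhelm it. Two pooled elutions should also help. Measure the flow-through, rinses and a second eluate from a few replicates to see which step varies.

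If scatter persists, run a poly-T column alongside, since DNA in MES alone can hold cadmium and zinc regardless of sequence. Similar recovery would mean a cheaper sorbent might do. Rinsing with 5 mM MgCl₂ at pH 6.0 suppresses this background on lead aptamer columns, but could strip your cadmium, so test it before switching.

If you use ICP-MS, add enriched cadmium-111 before the column. Isotope dilution corrects for variable recovery and could bring the RSD to around 5% or better, though watch for molybdenum oxide interference. Otherwise, correct each batch using matrix spikes, which addresses drift between batches but not scatter between columns.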